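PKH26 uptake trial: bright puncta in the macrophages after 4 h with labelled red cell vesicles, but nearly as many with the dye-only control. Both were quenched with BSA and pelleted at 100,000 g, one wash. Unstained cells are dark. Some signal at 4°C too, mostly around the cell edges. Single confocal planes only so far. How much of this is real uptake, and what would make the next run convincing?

You can't yet attribute any of it to vesicle uptake. PKH26 forms aggregates, including with BSA, that pellet at 100,000 g and are readily eaten by macrophages. Subtracting the control won't work, because vesicles change how much dye aggregates. The 4°C edge signal is probably surface binding.

For the next run:

1. Clean up the label. Try 1 to 2 µM dye and replace pelleting with flotation through iodixanol, since size exclusion alone can leave similarly sized aggregates. Process dye-only controls identically and take the same fractions.
2. Add an independent marker. For human vesicles, stain glycophorin A, which macrophages lack. Staining before and after permeabilisation in different colours separates outside from inside, though detergent can strip PKH26, so image that first.
3. Show that the signal is internal. Take z-stacks at about 0.3 µm steps with a surface marker and fixed settings.
4. Compare 30 minutes, 2 hours and 4 hours at matched particle doses. Keep the 4°C control and add cytochalasin D, around 2 µM, with a vehicle control.
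5. Quantify internal fluorescence per cell across three independent preparations.

Pilot the cleanup first. If dye-only stays bright, switch to CellTrace Far Red or an NHS ester dye, followed by size exclusion. A convincing result is internal, glycophorin-positive signal that grows with time while dye-only stays near background.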